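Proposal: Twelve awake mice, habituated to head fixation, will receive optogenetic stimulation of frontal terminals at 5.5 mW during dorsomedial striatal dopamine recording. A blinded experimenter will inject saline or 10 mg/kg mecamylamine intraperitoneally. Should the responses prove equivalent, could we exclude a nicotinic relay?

Review: Exclusion would rest on one forceful kind of stimulus, and forceful stimuli can draw full responses from impaired systems. Bees extend the proboscis even to a poorly learnt odour if it is strong, probably because the response hits a ceiling. Your light might similarly get full release from the receptors left unblocked, making a real relay seem absent.

That mechanism is unproven, and lowering the power may not help. Nevertheless, this systemic dose can miss optogenetically evoked dopamine even while suppressing sensory responses, so equivalence would exclude nothing. Use an optofluid cannula to infuse 2 µg/µL mecamylamine at the recording site, at 0.06 µL/min for ten minutes. Compare baseline-normalised peaks with saline sessions in the same mice, expecting the drug to remove about 60%.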